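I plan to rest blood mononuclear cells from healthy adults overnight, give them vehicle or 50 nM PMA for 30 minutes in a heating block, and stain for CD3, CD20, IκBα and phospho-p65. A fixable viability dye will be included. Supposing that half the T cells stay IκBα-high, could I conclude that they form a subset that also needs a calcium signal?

Dead cells can pose as nonresponders, but your dye lets you exclude them. The weaker link is that you would be explaining an early event with a rule learned from a late one. What a cell needs to complete a response often exceeds what it needs to begin, so the borrowed rule can make a technical failure look like expected biology.

Here the rule is that T cells need ionomycin with PMA to make cytokines. IκBα degradation comes much sooner, and protein kinase C is probably enough to trigger it. You could end up describing a calcium-dependent subset when you had merely understimulated the tube.

With your dose and timing, PMA alone activates NF-κB in essentially the whole T cell population, as it does in B cells. Monocytes are the ones that show no robust shift. First overlay the T cells on their own vehicle control for both markers, because a peak that has moved as a whole can still straddle a gate. If a large subset really has stayed put, see whether the B cells also fell short. Then repeat with fresh PMA in a 37°C water bath, stopping with ten volumes of fixative for 10 minutes at 37°C, before attributing anything to calcium.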